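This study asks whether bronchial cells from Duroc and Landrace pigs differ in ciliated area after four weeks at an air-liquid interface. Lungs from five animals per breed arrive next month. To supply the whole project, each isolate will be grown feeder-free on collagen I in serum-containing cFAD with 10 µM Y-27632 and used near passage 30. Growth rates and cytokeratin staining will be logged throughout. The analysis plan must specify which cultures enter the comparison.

**Eligibility.** Only lines expanded at 2% O₂ and 5% CO₂ since isolation will qualify. Selecting on growth and cytokeratin alone would admit lines grown in ambient oxygen, which look just as good but almost always shed their monolayers by roughly day 14 at this passage. Changing oxygen during differentiation cannot repair that.

**Assay conditions.** We will seed 200,000 cells/cm², wait two to four days for confluence, and then feed from underneath only. Differentiation will take place in ambient oxygen with Y-27632 maintained to keep the sheets continuous.

**Verification.** Because this approach has little replication behind it, every line will undergo a pilot of at least three weeks at its working passage, with and without inhibitor. We will monitor attachment and resistance, calculated as (insert ohms − blank ohms) × area, and stain cilia and mucins separately.

**Comparison.** Ciliated area will be averaged per pig and compared between breeds with a Welch confidence interval. Modest ciliation is expected this late. Detached inserts will be reported as culture failures and will never be scored as zero ciliation.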